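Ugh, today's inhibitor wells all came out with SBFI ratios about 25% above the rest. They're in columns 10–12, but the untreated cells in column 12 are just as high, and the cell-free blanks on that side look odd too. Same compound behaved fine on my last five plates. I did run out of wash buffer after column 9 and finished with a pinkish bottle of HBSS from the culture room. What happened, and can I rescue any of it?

The pink HBSS is almost certainly responsible, because it contains phenol red. This absorbs unequally at your two excitation wavelengths and alters the background, shifting the 340/380 ratio. The change starts exactly where you switched bottles and includes untreated cells and cell-free blanks, so there's no reason to suspect your compound. That bottle may also differ in bicarbonate, calcium and magnesium, so check the label, as culture room HBSS often lacks the last two and that can really raise cell sodium.

What you can rescue depends on where the plate is now:

1. If the cells are still healthy and haven't had agonist, wash the whole plate three times with your usual phenol red-free buffer, restore the treatments, wait 15 to 20 minutes and reread. If column 12's untreated cells match the other controls, carry on.
2. If the run is over, columns 1 to 9 are usable, provided they have their own controls.
3. For columns 10 to 12, subtract the blanks from that side at 340 and 380 nm separately, then recalculate the ratios. Express each well relative to its own baseline, if you have one, and compare only with the untreated cells in column 12. Treat this as exploratory, because subtraction won't undo absorbed light or changes in the cells.

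I'd leave those three columns out of the pooled analysis whichever way they come out, record the buffer switch as the reason, and avoid scaling them down by a correction factor. You already have five good plates, so repeat it only if you need the sixth.

For a quick confirmation, read a few wells of loaded cells and blanks in your normal buffer, then the pink one, then normal again. An immediate, reversible jump is optical, while a slower change suggests that the cells were affected too. Next time, set aside enough wash buffer for the plate plus half again, and spread treatments across columns so that one mishap can't take out a whole condition.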